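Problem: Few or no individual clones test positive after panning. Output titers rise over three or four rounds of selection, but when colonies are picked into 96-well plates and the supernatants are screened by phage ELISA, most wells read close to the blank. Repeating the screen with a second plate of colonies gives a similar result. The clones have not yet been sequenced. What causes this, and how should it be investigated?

The likeliest cause is enrichment of background phage, either fast growers (often lacking inserts) or clones that bind the selection materials. Rising output alone does not demonstrate specific enrichment. The other main possibilities are an ELISA that misses real binders because of poor phage production, low display or weak affinity, and a target that is inactive when coated.

Start by sequencing 24 to 48 colonies and running a polyclonal ELISA on the naive library and each round, at about 10^10 to 10^11 purified phage per well. Compare target, capture reagent and blocker alone. Include a known ligand or antibody to check the target, and directly coated phage to check anti-M13 detection. Repeating the last round with and without target is also useful, as a tenfold or greater difference supports real enrichment.

Empty, truncated or frameshifted clones without target-dependent recovery indicate overgrowth. Return to round one or two, shorten amplification and, for lac-controlled phagemids, keep 2% glucose present until rescue. Intact clones recovered equally without target suggest background binding, so preclear against the matrix and alternate blockers and capture surfaces. If an earlier pool gives the best ELISA, pick colonies from that round.

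A positive pool with negative individual clones points to poor production in the plates or to rare binders. Titer several supernatants, improve aeration, check helper infection and remove glucose for expression. Retest any repeated sequences as PEG-concentrated phage from 10 to 25 mL cultures. Look for amber codons too, since those clones need a suppressor host such as TG1.

Target-dependent recovery with a negative pool ELISA suggests weak binding or a format mismatch. Present the target exactly as during panning, since direct coating can destroy epitopes, and try shorter washes or multivalent display.

If nothing emerges, deep sequence the early rounds for enriching families, or restart with verified, biotinylated target captured in solution and a no-target control each round. Further rounds on the same pool usually just favor the background.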